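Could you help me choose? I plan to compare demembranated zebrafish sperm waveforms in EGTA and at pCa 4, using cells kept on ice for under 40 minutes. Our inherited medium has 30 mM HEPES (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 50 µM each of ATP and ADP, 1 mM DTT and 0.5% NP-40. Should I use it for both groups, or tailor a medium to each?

Most people would worry about ageing cells, but yours are within the hour allowed on ice. I looked harder at two treatments sharing an inherited recipe, which can handicap one if it falls outside that treatment's working range. A DNA-based sensor, for instance, can bind its target yet give no signal at the one temperature chosen for screening.

In zebrafish sperm, the risky setting is ATP. For unknown reasons, raising it speeds the beat but reactivates fewer cells, and 150–200 µM can stop the calcium group entirely, making calcium alone seem responsible. But that requires more ATP than you have.

Your 50 µM, in this very buffer, is where a titration in calcium points, and your ADP reduces variation in frequency. Use the medium unchanged for both groups.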